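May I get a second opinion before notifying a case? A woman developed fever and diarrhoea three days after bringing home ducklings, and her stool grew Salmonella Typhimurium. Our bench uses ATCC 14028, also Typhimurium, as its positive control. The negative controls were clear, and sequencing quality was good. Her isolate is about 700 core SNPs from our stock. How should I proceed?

Notify her as a culture-confirmed case. Origin becomes ambiguous when an isolate nearly matches ATCC 14028, because laboratory stocks and their descendants circulating outside can have indistinguishable core genomes. Handling records, accessory genes and exposures then have to decide.

Your isolate is about 700 SNPs away, whereas stocks usually differ by a handful. It is a different strain of the same serovar, so that extra investigation is unnecessary. Run your normal cluster search, take the standard food and animal history, and follow up the ducklings as a possible source.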